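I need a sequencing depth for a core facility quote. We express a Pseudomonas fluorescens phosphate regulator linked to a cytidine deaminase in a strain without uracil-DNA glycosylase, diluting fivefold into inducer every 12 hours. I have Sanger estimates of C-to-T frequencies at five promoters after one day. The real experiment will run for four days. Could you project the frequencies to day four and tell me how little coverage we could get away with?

Budget on your one-day frequencies, and expect day four to be lower. Projecting with 1 − exp(−kt) would promise abundant edits and lead you to order too few reads. Editing can turn downward after roughly 24 hours even with your mild dilutions, most likely because mutated cells grow more slowly.

Three extra days add about 14 generations. Ignoring new edits, the edited odds are multiplied by 2^(−sg), where s is the fractional growth deficit and g is the number of generations. A hypothetical 15% deficit would take a 25% edit down to about 7%. Your actual loss and peak time cannot be inferred from one sample.

Before ordering, save pellets at 12, 24, 36, 48 and 96 hours. Read the most edited base in each of your promoters, including the weak ones, and send the pellets from the best time. If the order cannot wait, shorten the experiment to 24 hours.

Request about 100-fold coverage for each of three independent cultures, plus parent, empty-vector and deaminase-only controls. Expected edited reads equal depth times frequency, so even that gives only about five reads for a 5% edit.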